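Single-cell Raman spectroscopy is meant to tell quickly whether an antibiotic affects a bacterium. I read that near the inhibitory dose, some cells' spectra can shift one way, some the opposite way, and others not at all, so a susceptible strain averages out looking resistant. Any mean over unlike individuals could conceal large responses like that.

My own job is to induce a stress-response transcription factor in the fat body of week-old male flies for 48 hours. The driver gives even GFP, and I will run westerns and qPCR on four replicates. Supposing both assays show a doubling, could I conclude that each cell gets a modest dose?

My lysate is their averaged spectrum, and fat cells without extra factor would be their unmoved bacteria. I have no reason to expect opposing shifts, but dilution is enough: a fivefold rise in a quarter of the cells reads as a doubling. I could call a heavy dose modest, and both assays would agree, since both average.

So I could claim only a tissue mean. A driver can light every cell with GFP while another protein builds up in just a minority. Before saying more, I will immunostain the factor in matched induced and uninduced males, find every cell with a DNA stain, and inspect the intensities. If they split, I will set a threshold from the uninduced tissue and report each fly's responding fraction beside the bulk ratio.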